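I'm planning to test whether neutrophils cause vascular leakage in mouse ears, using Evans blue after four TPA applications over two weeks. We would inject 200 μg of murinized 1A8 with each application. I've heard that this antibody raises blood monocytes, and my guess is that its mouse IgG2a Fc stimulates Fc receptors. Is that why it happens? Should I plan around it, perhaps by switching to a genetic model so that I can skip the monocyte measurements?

Yes, plan around it. Murinized 1A8 raises blood monocyte counts in TPA-treated mice at your dose. Your explanation is possible, but the cause has not been settled. Rat 1A8 gives no detectable rise, yet it both carries a different Fc and leaves more neutrophils behind. If depth of depletion is what matters, a thorough genetic method could raise monocytes as well. You need to count them whichever route you take.

Start with your intended regimen and an isotype group that also gets TPA. Collect blood 24 hours after each injection. At the endpoint, digest inflamed ear tissue with counting beads, using companion mice if dye extraction consumes the ears. Gate neutrophils on markers other than Ly6G, since the treatment blocks that stain.

Base your next move on absolute numbers of neutrophils and monocytes. The monocyte percentage in skin will go up, but that can follow from a smaller denominator, and a true numerical gain there has not been established. Should neutrophils disappear while monocyte numbers match controls with decent precision, stay with the regimen and interpret the dye result.

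Should monocyte numbers climb in blood or ear, repeat before drawing conclusions. Give rat 1A8 at 200 μg intraperitoneally with each of the four TPA applications, and include its own isotype group. Check that the ears are still substantially depleted at the end, because the mice may neutralize a rat antibody. Check that monocytes have held steady too.

Then put the two leakage results side by side. Unchanged leakage with rat 1A8 alone would say little, as the remaining neutrophils might be sufficient. Nor does a monocyte rise automatically spoil an outcome: neither antibody affects TPA-induced epidermal thickening.

If leakage behaves the same way under both, extra monocytes are unlikely to account for it. If it differs, or the rat antibody fails either check, withhold your conclusion and bring in the genetic model with the same measurements. For now, keep monocytes in the panel and budget for the rat 1A8 cohort.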